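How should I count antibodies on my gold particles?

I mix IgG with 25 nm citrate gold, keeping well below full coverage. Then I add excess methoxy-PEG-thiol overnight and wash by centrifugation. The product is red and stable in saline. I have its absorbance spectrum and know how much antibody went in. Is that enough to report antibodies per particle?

Best answer: No, because you may have almost none left. Overnight PEG-thiol and washing can reduce adsorbed antibody to undetectable levels, even when it went on first with room to spare. The thiol probably displaces it, and PEG alone keeps gold stable. With a sulfur-terminated linker, expect to keep about half.

1. React 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with IgG at 2.5:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C.
2. Mix about 10 IgGs per particle with bare gold for two hours at 4 °C, using fewer if it aggregates.
3. Backfill with excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash.
4. Find the particle concentration at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹.
5. Strip with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant by fluorescently stained SDS-PAGE against unmodified and PEGylated standards.
6. Divide moles of protein by moles of particles.

Results differ between labs, so check by running your current preparation alongside.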